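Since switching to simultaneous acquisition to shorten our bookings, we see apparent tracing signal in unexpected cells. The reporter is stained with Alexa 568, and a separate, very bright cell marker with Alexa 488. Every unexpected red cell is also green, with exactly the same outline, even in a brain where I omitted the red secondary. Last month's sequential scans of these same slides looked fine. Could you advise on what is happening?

This is almost certainly Alexa 488 emission bleeding into your red detector. The dye has a long emission tail, and when both lasers are on, a very bright marker can put enough light into the 568 window to look like real labeling. The identical outlines, the signal without red secondary and the clean sequential scans of the same slides all point to this, so you don't need to restain.

To confirm it, put up the brain without red secondary and turn off the 561 nm laser while leaving the 488 on and both detectors running. The false red cells should remain, then vanish when you turn off the 488 and image with the 561 alone.

The fix is to return to sequential acquisition, but try switching between lines rather than between frames or stacks. This avoids slow hardware changes, provided both channels share the same dichroic and filter settings. Reasonable starting windows are 500 to 540 nm for green and 585 to 640 nm for red. Check that each laser is on only during its own channel's scan. You can recover much of the time by cropping to the region of interest, reducing averaging, and scanning bidirectionally with the phase properly adjusted.

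If you must scan simultaneously, lower the 488 power as far as you can and start the red window at about 600 nm, accepting some loss of reporter signal. Lowering the green detector gain won't help, because the same light still reaches the red detector. Use those settings only if your control without red secondary looks blank. For future samples, diluting the marker antibody or moving the bright marker to Alexa 647 would make simultaneous scanning much safer.

Rescan any slides you have scored since the switch, particularly where cells appeared double positive, as some could be real partners. If a slide has faded, linear unmixing with single-stained controls at identical settings may rescue the existing images, provided neither channel is saturated.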